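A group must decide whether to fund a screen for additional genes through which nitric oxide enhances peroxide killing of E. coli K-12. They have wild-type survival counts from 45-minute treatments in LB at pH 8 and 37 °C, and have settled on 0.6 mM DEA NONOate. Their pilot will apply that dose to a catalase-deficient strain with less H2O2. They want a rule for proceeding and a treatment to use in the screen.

The decision depends on what a null pilot would mean. Let peroxide alone cause K logs of killing. In a simple illustrative model, donor dose d multiplies this by C(d) for catalase inhibition, R(d) for respiratory blockade and P(d) for protection. C and R rise above one, while P falls below one. With S denoting surviving fraction,

I = log10[S(both) / (S(donor) × S(H2O2))] = K(1 − CRP).

R saturates near 0.03 mM donor, whereas C keeps rising toward 0.6 mM. Deleting catalase fixes C at one, leaving I = K(1 − RP). Extra donor now only reduces P. When RP reaches one, I is zero despite an active second pathway, so the proposed pilot could wrongly cancel the screen.

Therefore, begin with 0.06 mM donor and 0.5 mM H2O2. Cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Proceed using a pair with reproducibly negative I, checking that deleting fre, which encodes flavin reductase, largely removes the effect. Abandon the screen for lack of signal only if no pair sensitizes.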